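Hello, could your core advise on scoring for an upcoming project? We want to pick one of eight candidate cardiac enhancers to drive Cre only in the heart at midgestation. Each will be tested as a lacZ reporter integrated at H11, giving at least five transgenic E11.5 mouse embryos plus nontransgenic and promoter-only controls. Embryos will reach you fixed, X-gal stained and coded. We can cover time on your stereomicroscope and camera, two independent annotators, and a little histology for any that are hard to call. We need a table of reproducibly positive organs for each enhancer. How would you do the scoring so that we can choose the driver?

The demanding word here is "only", because choosing this driver depends as much on the organs scored negative as on the heart. I picture the hoped-for embryo under the stereomicroscope, with a blue heart and nothing else. Integration at H11 largely removes position effects, the controls expose endogenous and promoter-driven staining, and five coded embryos with two annotators guard against chance and wishful scoring.

But an embryo with additional expression in foregut, lung buds or deep mesenchyme could look just the same. At E11.5, fixed tissue is opaque enough to conceal weak internal stain, particularly behind a dark heart. Both annotators would confidently agree, and the same domain would be hidden in every replicate. Histology reserved for difficult calls would never reach that enhancer, although even modest Cre expression there could cause permanent recombination.

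Conversely, could an apparently negative heart conceal a good driver? The heart is near the surface and reagent penetration is usually adequate at this stage, so strong, broad activity is unlikely to be missed. Candidates with obvious, reproducible staining elsewhere can also be rejected from the outside. Whole mounts are thus good for elimination, and the limited histology is best spent on the apparent winner.

I would photograph every embryo in standard views and have both annotators independently score a fixed organ list, calling an organ reproducible when it stains above controls in a majority of transgenics, with at least three positive. The table would give counts and mark unstained deep organs as unassessed. After ranking by cardiac consistency and lack of other staining, I would take three embryos of the top candidate for transverse sections at regular intervals through the whole body, closely spaced through the thorax and upper abdomen, with a light counterstain.

If those sections show recurring stain outside the heart, drop that candidate and section the runner-up. If stain is confined to the heart, choose that enhancer for the Cre driver.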